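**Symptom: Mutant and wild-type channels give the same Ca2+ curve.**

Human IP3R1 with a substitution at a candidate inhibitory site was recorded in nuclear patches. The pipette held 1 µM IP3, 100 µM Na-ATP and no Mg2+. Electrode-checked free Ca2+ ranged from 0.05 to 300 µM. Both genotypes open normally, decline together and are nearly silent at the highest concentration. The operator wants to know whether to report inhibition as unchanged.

**Likely explanation.** The substitution has little or no effect on inhibition under these conditions.

Overlapping curves can mislead when free ATP is saturating, as it is with 5 mM ATP and no Mg2+. A defective mutant can then shut down like wild type, and changing IP3 does not expose it. This pipette held 100 µM ATP, close to the receptor's EC50 of about 150 µM, so that explanation does not apply. The Ca2+ series also covers the whole decline. Proceed with the ordinary analysis.

**Action.**

1. Check that each record has a stable baseline and a reliable channel count. Apply the same exclusion rules to both genotypes.
2. Calculate open probability (Po) for each patch, and treat patches, rather than individual openings, as replicates.
3. Fit the rising and falling limbs separately with Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p). A1 and A2 are the asymptotes, K is the half-maximal Ca2+ concentration and p is the slope. Use the measured free Ca2+ values.
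4. Compare the activation parameters, the inhibitory K and the residual Po at high Ca2+. Weakened inhibition would leave the mutant more active along the falling limb.
5. Put confidence intervals on the differences. If they still allow a change large enough to matter, add patches on the falling limb.
6. Verify that the mutant stays closed without IP3, as you would for any new construct.

**Reporting.** If these checks are satisfactory, state that the substitution caused no detectable change in high-Ca2+ inhibition at 100 µM ATP and 1 µM IP3. Give the intervals so readers can see how large an effect is excluded. Limit the conclusion to this substitution, since other residues at the site may still contribute. There is no need to redesign the pipette solution.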